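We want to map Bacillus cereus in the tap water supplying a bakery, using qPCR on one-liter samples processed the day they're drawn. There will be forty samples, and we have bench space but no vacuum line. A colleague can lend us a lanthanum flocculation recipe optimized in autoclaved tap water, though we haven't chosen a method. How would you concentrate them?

Notice that the recipe was tuned on a sterilized stand-in for your samples. Conditions optimized that way can omit something that only the untreated material needs.

For lanthanum, that something is probably alkalinity. Used alone, it can perform well in autoclaved tap water and yield no enrichment in fresh, so your map could show clean outlets where cells had merely stayed in the supernatant.

Flocculation still suits your bench, provided that you add bicarbonate. Adjusting pH within 7 to 9 won't do instead. Dissolve 1.68 g of sodium bicarbonate per liter (20 mM), then add 2 mL of 100 mM lanthanum chloride (0.2 mM). Mix for 20 minutes, settle for 60 and keep the bottom tenth. Improvement varies by species, and B. cereus responds well at high densities. Before starting, spike the bakery's own non-autoclaved water, assay both phases and check that the flocs hold over 60%.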